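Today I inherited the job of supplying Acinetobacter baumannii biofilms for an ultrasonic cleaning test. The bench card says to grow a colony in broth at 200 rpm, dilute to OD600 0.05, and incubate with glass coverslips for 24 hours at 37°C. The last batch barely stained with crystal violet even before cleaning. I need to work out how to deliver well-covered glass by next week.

I will change the 200 rpm first. Fixing the OD controls how many cells go in, but the way they were grown still affects the outcome, and an unshaken starter gives far more biofilm on glass a day later.

My starters will therefore sit motionless at 37°C for about 24 hours. I will mix them only when harvesting and dilute directly to 0.05 for the coverslips. Since I cannot predict the exact gain, I will run three independent cultures alongside shaken counterparts of equal age and compare their staining above the blank.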